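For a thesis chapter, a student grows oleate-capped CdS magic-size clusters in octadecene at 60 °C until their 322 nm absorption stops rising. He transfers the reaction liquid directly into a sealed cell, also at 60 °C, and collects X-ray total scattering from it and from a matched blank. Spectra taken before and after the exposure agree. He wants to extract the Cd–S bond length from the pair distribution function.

The clusters were measured in their own reaction liquid, at their incubation temperature, and that detail guides all three answers.

**1. Does he need a different ligand?**

He does not. Oleate becomes a risk when clusters are purified into powder, since some can turn into ordinary quantum dots. Synthesis with phenylacetate is the precaution for that work, although its success differs among labs and needs checking by absorption. This sample was never precipitated or washed, so oleate is suitable.

**2. Could he have measured the other isomer by accident?**

Nothing suggests so. Cooling to around 15 °C can produce the 311 nm isomer, but his sample stayed at 60 °C. The matching spectra support an unchanged sample.

**3. How should he obtain the bond length?**

He should follow the normal procedure. He subtracts the scaled blank, checks that enough signal remains, normalizes the data and Fourier transforms them. He then fits the Cd–S peak, expected near 2.46 Å, allowing for nearby Cd–O contributions, and reports its position with an uncertainty.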